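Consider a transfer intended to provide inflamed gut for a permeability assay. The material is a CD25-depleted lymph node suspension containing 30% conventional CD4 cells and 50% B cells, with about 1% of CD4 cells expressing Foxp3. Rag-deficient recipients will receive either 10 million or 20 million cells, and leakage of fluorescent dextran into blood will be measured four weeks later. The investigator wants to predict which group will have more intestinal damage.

Predicting more damage at 20 million could get the order backward. Each subset's dose is N × f, the viable total times its fraction. N cancels from ratios, but rebuilding regulation depends on absolute numbers. Here 0.30N rises from 3 million to 6 million conventional cells, while 0.50N reaches 10 million B cells. With residual CD25−Foxp3+ cells, that combination can prevent colitis, unlike purified CD4 cells. For disease, choose N = 3 million ÷ 0.30 = 10 million. These thresholds come from sparse splenocyte evidence, so check both doses histologically around day 28.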